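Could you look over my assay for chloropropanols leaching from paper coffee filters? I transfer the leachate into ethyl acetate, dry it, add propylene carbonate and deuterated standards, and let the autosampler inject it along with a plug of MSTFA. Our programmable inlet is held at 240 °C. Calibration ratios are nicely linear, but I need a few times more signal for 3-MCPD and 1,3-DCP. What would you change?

Most people would turn the inlet up to speed the reaction. That is likely to backfire, because MSTFA boils around 130 °C and probably leaves your liner too soon already. Your ratios conceal this, since the deuterated standards suffer equally.

1. Make a benchmark from equal volumes of standard and MSTFA, kept at 70 °C for an hour in an unpierced vial.
2. Run your co-injection about four times each at 70, 100, 130 and 240 °C, splitless for 60 seconds. Divide raw areas by the benchmark's, adjusting for the amount injected. The best response will probably lie near 100 °C and still be under half the benchmark.
3. Try a 60 °C start, climbing at 2 °C/s to 250 °C, with the split closed for 120 seconds. This should help further, especially for 1,3-DCP.
4. Keep whichever gives your weaker analyte the best yield and repeatability, then recalibrate, adding the labels before extraction.

Not every lab sees this benefit, so let your own scan decide, and confirm it with filter leachate spiked at your reporting limit.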